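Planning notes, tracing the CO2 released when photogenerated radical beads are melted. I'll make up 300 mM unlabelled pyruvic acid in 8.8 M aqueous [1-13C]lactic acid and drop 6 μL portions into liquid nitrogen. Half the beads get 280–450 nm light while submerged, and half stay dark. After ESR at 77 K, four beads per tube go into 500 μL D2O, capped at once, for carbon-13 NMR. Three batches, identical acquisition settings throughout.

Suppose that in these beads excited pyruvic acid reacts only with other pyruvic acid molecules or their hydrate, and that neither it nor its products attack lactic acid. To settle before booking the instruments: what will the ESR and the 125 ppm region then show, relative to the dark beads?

The obvious expectation is a radical signal in the illuminated beads with almost no extra signal at 125 ppm. Both the radicals and the CO2 would come from pyruvic acid, whose carbon is only 1.1% carbon-13.

Could lactic acid, at roughly thirtyfold excess, form radicals under the lamp by itself and release labelled CO2? It would have to absorb the light, but its carboxyl band lies near 210 nm and is negligible above 280 nm, whereas the ketone of pyruvic acid absorbs around 320 nm. With attack by pyruvic acid and its products excluded, there is no effective route to the label.

Natural abundance contributes little. Four beads total 24 μL, so melting dilutes them about 22-fold, to roughly 14 mM pyruvic acid and 400 mM lactic acid. Even complete conversion at one CO2 per two pyruvic acids would give only about 75 μM 13CO2. The real yield should be far lower, because only molecules frozen beside a suitable partner can react.

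The expectation therefore holds. Illuminated beads should show a pyruvic-derived ESR signal, possibly modest and with no splitting from the label, while dark beads show essentially none. The 125 ppm region should look much the same in both, with at most a trace increase after illumination. A strong light-dependent peak there would contradict the supposed mechanism.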